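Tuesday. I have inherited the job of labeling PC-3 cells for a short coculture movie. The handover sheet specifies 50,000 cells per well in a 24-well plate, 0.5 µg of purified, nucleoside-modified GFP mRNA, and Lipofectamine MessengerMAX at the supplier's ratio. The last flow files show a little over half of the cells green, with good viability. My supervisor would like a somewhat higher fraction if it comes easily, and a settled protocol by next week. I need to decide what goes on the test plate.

Most people would start by trying a little more cargo and a couple of lipid volumes within the supplier's range. Is there any reason for me not to?

The cell line makes me pause. With plasmid lipofection, PC-3 can express worse at a standard dose than at a tenth of it, probably because abundant foreign DNA alerts sensors such as cGAS and IFI16. If this were a plasmid, I would take the DNA far down while fixing the lipid volume and leaving out carrier.

But the sheet says mRNA. I am delivering no DNA for those sensors to detect, so I have no grounds for importing the tenfold cut. RNA has its own sensors, although purification and modified nucleosides greatly reduce their activation. Ordinary optimization is the right job here.

1. I will seed the usual 50,000 cells per well and thaw a fresh mRNA aliquot on ice, using RNase-free tubes and tips.
2. I will cross 0.25, 0.5 and 0.75 µg mRNA with the supplier's low and high reagent ratios, scaling lipid with the RNA as normal. Three wells for each combination makes eighteen.
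3. I will fill the remaining six wells with three untreated and three reagent-only controls, to set the gate and reveal lipid toxicity.
4. I will form complexes in serum-free medium, keep to the recommended incubation times, and add them to the cells promptly.
5. At about 24 hours, when filming would begin, I will measure the green fraction, median fluorescence and number of live cells.
6. I will pick the condition giving the most live cells bright enough to track, favoring the cheaper one in a tie.
7. I will repeat that condition beside the inherited recipe on another day, and check under the microscope that the signal lasts through the movie.

If nothing clearly beats the handover sheet, I will keep its recipe and write that up.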